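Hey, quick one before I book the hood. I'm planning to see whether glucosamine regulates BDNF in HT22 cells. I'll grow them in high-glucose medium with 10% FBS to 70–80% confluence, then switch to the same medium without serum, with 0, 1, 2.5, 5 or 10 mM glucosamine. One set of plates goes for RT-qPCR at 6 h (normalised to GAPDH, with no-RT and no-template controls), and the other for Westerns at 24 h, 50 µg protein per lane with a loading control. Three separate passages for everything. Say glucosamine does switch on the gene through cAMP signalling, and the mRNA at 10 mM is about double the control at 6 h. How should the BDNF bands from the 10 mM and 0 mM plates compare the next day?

Let's put the two plates side by side. Both lose serum for the same time, so that stress is shared. The treated plate also gets about 10 to 20 mOsm of extra solute, depending on the salt, and some acid if we use the hydrochloride. Against roughly 300 mOsm of buffered medium, that is small, provided we neutralise the stock.

Next we ask whether our reference cancels. Glucosamine feeds into sugar metabolism, so GAPDH could move. To manufacture the whole doubling, though, its mRNA would have to halve within six hours. That is unlikely for an abundant, fairly stable transcript, and we are assuming real induction anyway.

Then we have the step from message to band. A lysate shows only the BDNF that cells retain, but secretion cancels if both plates release a similar fraction. The less symmetrical effect is that millimolar glucosamine can disturb N-glycosylation and stress the ER, slowing translation or changing how proBDNF is processed. To erase our increase, it would have to roughly halve the BDNF retained per transcript, relative to total protein. That is possible, but we have about 25 mM glucose competing for uptake, equal protein loading partly offsets a general slowdown, and impaired export would tend to raise cellular BDNF. We would watch for a faster-migrating precursor band or obvious cell loss at 10 mM, without expecting either to reverse the result.

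So we should expect a stronger BDNF band from the 10 mM plates at 24 hours, roughly 1.3 to 2 times the control, with the lower doses tending to fall in between. Protein need not match the mRNA doubling exactly, since it reflects synthesis and turnover across the whole day. We can quantify proBDNF near 32 kDa and mature BDNF near 14 kDa separately, bearing in mind that the mature band may be faint. Go ahead and book the hood.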